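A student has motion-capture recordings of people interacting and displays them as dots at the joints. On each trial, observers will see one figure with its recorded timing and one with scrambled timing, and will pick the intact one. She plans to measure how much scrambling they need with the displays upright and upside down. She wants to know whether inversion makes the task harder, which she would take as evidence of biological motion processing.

**Question 1. Should she shift whole limbs against each other, or shift the joints inside each limb?**

She should desynchronize the joints inside each limb. Shifting whole limbs sounds like the better test of whole-body perception, but it gives about equal thresholds in both orientations. With limbs disrupted internally, upright observers need only about half as much scrambling, and inversion removes that advantage. The likely reason is that a figure with intact limbs still looks human, so inversion harms both alternatives alike. Broken limbs leave only the target looking human, and inversion weakens that difference.

**Question 2. How should she build the displays?**

For intact and scrambled figures alike, she omits the head and randomly picks three limbs of three joints each. She selects the scrambled segment, of duration S near 1.5 seconds, independently of the target segment. Scrambling strength is k = (W − S)/S, where W is the window containing all shifted segments.

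Leaving spare recording at both ends, she draws three offsets uniformly between −kS/2 and +kS/2. Every limb receives these same three offsets, assigned to its joints in a fresh random order. Each joint appears at its recorded position for time t plus its offset. She shows half the trajectories at once, reassigning dots asynchronously after about 120 milliseconds, and inverts both alternatives on inverted trials.

**Question 3. How should she measure and check the cost?**

She runs a separate staircase on k for each orientation, fits 75 percent correct thresholds, and divides each observer's inverted threshold by the upright one, expecting about two.

As a matched control, she gives each whole limb one of the three offsets, expecting a ratio near one. Inverted thresholds should be similar across schemes, and a gap suggests low-level cues or unmatched scrambling. Durations must be equal and not brief, since whole-limb judgments need over twice the viewing time. The evidence is limited to two-person action with short-lived dots, so she should pilot both schemes for other displays.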